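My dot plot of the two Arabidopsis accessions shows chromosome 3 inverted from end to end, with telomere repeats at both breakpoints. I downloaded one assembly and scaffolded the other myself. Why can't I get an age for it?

There's almost certainly no inversion to date. Your chromosome 3 scaffold is just written in the opposite direction from the downloaded one. Scaffolders choose a chromosome's orientation arbitrarily unless guided by a reference, and a whole chromosome flipped from telomere to telomere is the same molecule read from the other end. The telomere repeats at your apparent breakpoints are simply its normal ends.

Reverse complement that scaffold, for example by extracting it with samtools faidx and the -i option, put it back in the assembly, and redo the dot plot. You should get a forward diagonal along the whole chromosome. Compare both assemblies with TAIR10 or Col-CEN first, so that you flip whichever one departs from the convention, and check the other four chromosomes while you're there. Any annotation or read alignments on the flipped sequence will need lifting over or regenerating.

If smaller reversed blocks remain, those are your candidate inversions, and SyRI will call them once the chromosomes face the same way. Before dating any, check whether its ends coincide with scaffold gaps, which would suggest a misoriented contig, and confirm that long reads span both junctions. Some messiness around the centromere is normal between accessions.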